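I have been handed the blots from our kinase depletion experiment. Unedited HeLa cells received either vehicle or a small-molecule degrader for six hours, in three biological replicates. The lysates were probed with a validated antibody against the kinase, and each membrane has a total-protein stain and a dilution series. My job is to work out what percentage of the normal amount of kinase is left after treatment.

First I need to establish whether my reference lanes represent normal expression. Had we inserted a degron or ribozyme at the locus, the edit could have shifted abundance before any treatment, and I would need to measure the unmodified parent with a tag-independent assay. These cells are unedited, so the vehicle lanes already supply that reference. I will confirm that the bands lie in the linear range, normalise to total protein, and calculate 100 × treated / vehicle for each replicate. The mean, with its uncertainty, is the percentage of normal remaining.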